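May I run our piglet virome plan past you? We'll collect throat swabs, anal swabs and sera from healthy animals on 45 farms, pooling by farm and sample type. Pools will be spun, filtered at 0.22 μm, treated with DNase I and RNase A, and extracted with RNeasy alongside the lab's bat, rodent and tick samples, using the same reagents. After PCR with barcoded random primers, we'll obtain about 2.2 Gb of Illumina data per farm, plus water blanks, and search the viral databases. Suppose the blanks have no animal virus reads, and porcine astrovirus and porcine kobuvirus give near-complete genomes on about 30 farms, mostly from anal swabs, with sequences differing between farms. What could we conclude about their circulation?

I'll trace the RNA from the piglet onwards. Astroviruses and kobuviruses are shed from the gut in particles of roughly 30 nm, which stay in the supernatant, pass the filter and protect their genomes from nucleases. RNeasy then recovers that RNA for reverse transcription and amplification, so both should come through well.

At extraction, I wonder about material crossing over from the bat, rodent or tick samples, since bats and rodents carry related viruses. But that would have to deliver near-complete genomes of porcine lineages, different on each farm, preferentially into anal swab pools while sparing the blanks. I can't make that plausible. A shared contaminant or barcode leakage would tend to repeat the same sequences, and near-complete genomes allow much firmer identification than short conserved fragments.

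What does get lost is individual information. Pooling hides whether one piglet or many contributed, and random amplification distorts abundance and can miss weak shedding.

I'd conclude that genetically diverse porcine astroviruses and kobuviruses circulate widely among healthy piglets on the sampled farms, with detection on about two-thirds of them and mainly enteric shedding. That is a farm-level detection rate, probably a minimum, and it does not give the proportion of piglets infected or show a role in disease.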